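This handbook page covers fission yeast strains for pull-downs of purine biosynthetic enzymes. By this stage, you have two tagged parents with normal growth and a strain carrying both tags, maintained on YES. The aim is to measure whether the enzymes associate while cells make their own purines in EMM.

1. Test the combination even if known contacts look unobstructed. In budding yeast, individually harmless C-terminal tags on Arg2 and Arg5,6 can together create an arginine requirement, although cleavage should spare the kinase that binds Arg2. Whether purine enzymes behave similarly is uncertain.
2. Spot washed tenfold dilutions of untagged, single and double strains on YES, EMM, and EMM plus adenine, because YES conceals purine requirements.
3. Repeat in every genotype, because the vulnerable pair can shift.
4. If only the double needs adenine, use single-tagged strains, because supplementation repairs nothing.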